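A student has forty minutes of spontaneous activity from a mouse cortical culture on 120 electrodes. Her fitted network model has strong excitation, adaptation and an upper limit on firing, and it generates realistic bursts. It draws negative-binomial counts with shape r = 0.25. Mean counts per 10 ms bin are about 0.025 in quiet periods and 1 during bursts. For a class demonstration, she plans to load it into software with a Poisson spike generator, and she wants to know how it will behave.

**1. What is the standard way to transfer the model, and where does it go wrong?**

People copy the parameters and assume that less noise means fewer burst onsets. However, the variance ratio to Poisson, 1 + λ/r for mean λ, is only 1.1 at rest and reaches 5 in a burst. The swap chiefly alters bursts already under way.

**2. What should she expect from copying, and what from refitting under Poisson?**

Copying should give frequent, extended bursts. Near the firing limit, unusually high counts contribute little, while successive silent bins can extinguish activity. The discarded noise thus seems to be an off switch. Refitting should instead give very few bursts, apparently because the re-estimated couplings no longer maintain high activity.

**3. How can she preserve the behavior and confirm it?**

She should sample Poisson(gλ), drawing g anew from Gamma(shape 0.25, scale 4) for every electrode in every bin. She should then compare free-running durations, sizes, intervals and activation order with her recording. How much plain Poisson sampling prolongs bursts is not established, so she can measure it by rerunning with g = 1.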